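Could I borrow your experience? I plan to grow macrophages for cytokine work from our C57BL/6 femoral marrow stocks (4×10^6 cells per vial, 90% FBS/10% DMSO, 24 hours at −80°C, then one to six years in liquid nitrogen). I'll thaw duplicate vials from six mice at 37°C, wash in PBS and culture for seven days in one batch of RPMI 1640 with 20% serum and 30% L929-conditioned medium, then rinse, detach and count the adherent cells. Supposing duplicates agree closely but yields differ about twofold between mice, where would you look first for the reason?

Close duplicates tell you that thawing, washing, detaching and counting are reproducible, and one batch of medium removes variation in M-CSF supply. The difference therefore lies in something both vials from a mouse share, which means the animal, its harvest and freezing session, or its time in storage.

Storage is the tempting explanation, since one to six years is a wide span. But at liquid nitrogen temperatures, well below the glass transition at roughly −130°C, diffusion and degradative chemistry have effectively stopped. A twofold difference would require losing about 13% of the remaining precursors every year, far more than is plausible in a properly maintained tank. Freezing injury occurs mainly during cooling and thawing, which every vial undergoes once. Age of the vial would become a serious suspect only if the tank had run low or certain boxes had been repeatedly warmed.

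What went into the vials can vary much more. Only a small fraction of those four million cells are the proliferating progenitors that supply most day-seven macrophages. That fraction depends on the donor's age, sex and inflammatory state, and on how the marrow was flushed and whether red cells were included in the count. A long wait in DMSO before cooling could also reduce recovery from a whole preparation. Two modest differences of about 1.4-fold would together produce your spread.

I would look first at the number of viable progenitors each marrow preparation supplied, starting with the donor and harvest records: age, sex, operator, counting method and delay before freezing. Take a viable nucleated cell count after the wash and express yield per viable cell plated. If the spread shrinks, it points to vial loading or freeze-thaw recovery. If it persists, it points to progenitor frequency or growth capacity, which an M-CSF colony assay can check. I would not expect yield to track years in nitrogen.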